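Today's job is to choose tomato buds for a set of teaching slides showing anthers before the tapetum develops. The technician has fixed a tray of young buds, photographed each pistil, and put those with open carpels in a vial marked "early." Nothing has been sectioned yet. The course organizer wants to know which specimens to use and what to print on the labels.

Labeling the whole vial "before tapetum" could hand students slides containing the very layer said to be missing. Open carpels tell me only that closure is unfinished, and closure can be slow. In tobacco grown under short days, carpels remain unfused for roughly two days after the inner tapetum appears, despite the order in the standard staging table. That estimate has a narrow basis, and I cannot assume it holds for tomato.

I will therefore give each bud a number and section both organs. For each, I will record carpel shape, whether the epidermises at the tips remain distinct, and the presence of inner and outer tapetum separately. I will measure pistil length too, using sections for anything under 3 mm.

Then I will order the buds by pistil length and see where each feature begins. Any bud with open carpels and a tapetum stays in my records, because it shows that the sorting rule fails. Each slide's label will describe what its own anthers contain.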